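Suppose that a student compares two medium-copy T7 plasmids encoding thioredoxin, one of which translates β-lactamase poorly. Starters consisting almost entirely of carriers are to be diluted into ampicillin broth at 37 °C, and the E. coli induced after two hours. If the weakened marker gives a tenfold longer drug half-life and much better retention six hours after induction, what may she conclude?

Unequal starting populations need not concern her, since both cultures begin with nearly every cell carrying its plasmid.

Her difficulty is that the proposed cause is never varied alone. When a manipulation has one striking consequence and one quiet one, the size of the striking change says little about which drives the outcome.

The striking change is slower drug destruction, and the quiet one is a smaller demand on the cell's protein-making machinery. Even the longer-lived ampicillin is likely to stop inhibiting about an hour into induction. By concluding that it protected the plasmid throughout, she would give selection credit that it has not earned. Indeed, such cultures show practically the same retention gain when they receive no ampicillin at all.

She may conclude only that the new marker preserves the drug and improves retention. To test for a connection, she must repeat the comparison without antibiotic, including uninduced cultures and sampling every few hours. Retention is the fraction of colonies that can grow on selective agar, and the gain is the new plasmid's fraction minus the old one's. Selection is supported if omitting ampicillin reduces that gain. Otherwise she should report an effect independent of selection, naming reduced burden as its probable, undemonstrated cause.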